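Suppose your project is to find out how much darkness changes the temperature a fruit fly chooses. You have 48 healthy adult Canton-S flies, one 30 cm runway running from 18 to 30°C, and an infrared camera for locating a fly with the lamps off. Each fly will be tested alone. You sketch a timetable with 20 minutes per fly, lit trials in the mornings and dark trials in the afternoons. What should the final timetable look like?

Give each fly three minutes, and alternate lit and dark trials within the same two hours every day. In single adult Canton-S flies on a 30 cm gradient, that brief trial returns much the same average as a wait of 10–20 minutes, and it detects their cooler preference in darkness. Probably the flies have simply arrived by then, although a stable average could conceal small later movements.

Now consider what your first sketch would do. These flies favor warmer places as the day passes. By putting the dark trials in the afternoon, you would set that warming against the cooling you want to measure, and you would underestimate the effect of darkness.

So let the gradient equilibrate for ten minutes and start at half past two. Set the lighting, put in a fly, and note the temperature where it stands three minutes later. Remove it, recheck the gradient and switch conditions. With two minutes for handling, you finish 24 flies by half past four. Run twelve lit and twelve dark trials on each of two afternoons.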